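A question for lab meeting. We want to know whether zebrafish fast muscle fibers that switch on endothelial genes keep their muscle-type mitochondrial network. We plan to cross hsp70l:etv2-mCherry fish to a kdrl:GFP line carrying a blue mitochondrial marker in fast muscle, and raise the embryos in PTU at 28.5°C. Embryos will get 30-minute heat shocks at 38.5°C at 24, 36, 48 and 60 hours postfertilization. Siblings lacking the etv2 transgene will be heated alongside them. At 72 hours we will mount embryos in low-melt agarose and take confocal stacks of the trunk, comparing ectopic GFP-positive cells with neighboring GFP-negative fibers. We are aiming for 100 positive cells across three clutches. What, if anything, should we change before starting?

The comparison needs fast fibers that have switched on kdrl:GFP, still carry visible blue mitochondria, and sit in reasonably healthy embryos at 72 hours. I would follow the protocol through with those requirements in mind.

The blue marker could fade if etv2 shuts down its muscle promoter. Existing protein should persist for a couple of days, though, so I expect network shape to remain readable even if brightness falls. That inherited label also helps distinguish converted fibers from ordinary vessels. Blue, green and red can be separated by sequential imaging, and PTU is shared by all groups, so neither worries me much.

Heat can fragment mitochondria, but the heated siblings should reveal that. What they cannot reproduce is four rounds of a potent vascular transcription factor expressed throughout the body. Repeated induction risks disrupted circulation, edema and death by 72 hours. Even among survivors, I could mistake mitochondrial injury for a change of cell identity, and neighboring fibers would be a poor reference if they were also sick.

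So what do the later shocks buy? They would help if the endothelial program needed continuous transgene expression. However, etv2 activates downstream regulators that can sustain that program, and I expect fibers to become harder to redirect as they mature. The 24-hour pulse should therefore produce most of the responders, while later pulses add stress for diminishing returns.

Numbers seem unlikely to justify that trade. Each trunk contains many fast fibers, and even a few responders per embryo would supply 100 cells from a few dozen embryos across three clutches.

I would give one 30-minute shock at 24 hours, drop the other three, and keep the controls and imaging as planned. Before collecting the full set, I would take one small batch through to 72 hours to confirm that embryos with good circulation contain enough green cells with readable blue mitochondria. I am fairly confident that one pulse will suffice, although the harm from four remains an expectation.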